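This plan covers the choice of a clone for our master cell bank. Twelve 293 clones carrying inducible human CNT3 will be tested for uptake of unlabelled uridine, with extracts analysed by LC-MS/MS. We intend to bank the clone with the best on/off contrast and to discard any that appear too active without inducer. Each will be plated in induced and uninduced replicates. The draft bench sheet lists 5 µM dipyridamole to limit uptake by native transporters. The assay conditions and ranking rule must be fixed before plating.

In 293 cells with inducible CNT3, the uninduced uridine signal depends strongly on which background inhibitor is present. Dipyridamole at 5 µM nearly quadruples it, while the induced signal only about doubles. The on/off ratio is therefore halved, and a high uninduced reading could be mistaken for leaky expression. The cause of the rise is unknown, so that reading would be poor grounds for discarding a clone. The bench sheet will be amended as follows.

1. Dipyridamole will be replaced by 50 nM nitrobenzylthioinosine (NBMPR), a selective blocker of ENT1. This raises the induced signal while leaving controls about as low as they are without inhibitor.
2. Induced and uninduced wells of each clone will be assayed side by side. NBMPR will be added with 10 µM uridine, and uptake will run for 10 minutes at 37 °C.
3. All wells will be washed, extracted and normalised in the same way before their uridine signals are compared.
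4. Each clone's score will be its mean induced signal divided by its own mean uninduced signal. A little over twentyfold is typical of this assay and is given for orientation only.
5. The two underlying means and their replicate scatter will be tabulated with every score. No clone will be preferred on induced signal alone, because a larger signal can accompany a worse contrast.
6. If NBMPR cannot be obtained in time, every clone will be tested with no inhibitor, which sacrifices little of the ratio. Scores from different buffers will not be pooled.

Dipyridamole's somewhat larger difference between induced and uninduced rates is relevant to clearance, which plays no part in this selection. The clone with the highest ratio under the amended conditions will go forward to banking.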